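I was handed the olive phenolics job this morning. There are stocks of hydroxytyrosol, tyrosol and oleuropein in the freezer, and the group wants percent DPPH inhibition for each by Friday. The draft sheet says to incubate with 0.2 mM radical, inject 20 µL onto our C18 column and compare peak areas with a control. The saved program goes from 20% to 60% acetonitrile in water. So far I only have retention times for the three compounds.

What will my control look like after starting in 80% water? The run itself reduces DPPH, and 0.2 mM is about the size of the loss I should expect. I might see nothing, and any surviving peak would exaggerate inhibition. Even 1 mM isn't necessarily safe.

So today goes to DPPH alone in methanol, at six evenly spaced levels from 0.5 to 3 mM, using the saved program, 20 µL and no acid. I need the radical's area at 517 nm over the earlier DPPH-H area at 330 nm. While losses dominate, that ratio will rise with concentration. I want to be past the bend, and I must check that a saturated detector isn't faking it.

I'll pencil in 2.5 mM, though a figure from one other column is only a guide. If my plot agrees, I'll combine 500 µL of 3 mM DPPH with 100 µL of 3 mM phenolic, wait 50 minutes and report the percentage drop from the control area. Hydroxytyrosol will probably need diluting to leave enough radical for my calibration.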